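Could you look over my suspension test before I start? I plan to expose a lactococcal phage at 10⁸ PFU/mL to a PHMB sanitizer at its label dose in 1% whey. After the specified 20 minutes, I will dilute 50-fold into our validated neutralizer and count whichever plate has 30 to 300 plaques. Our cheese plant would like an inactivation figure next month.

Your design needs a time course and the whole dilution series. PHMB can aggregate phages without destroying them, and each aggregate yields a single plaque, inflating apparent kill. Your neutralizer control cannot reveal that, as it involves no active PHMB.

Take samples before dosing and at 2, 10, 20 and 30 minutes. Include a water control and additional concentrations, handle all tubes identically, and perform three independent trials. Plate successive tenfold dilutions past the first expected blank, converting each separately: PFU/mL = plaques × 50 ÷ (mL plated × dilution).

For neighboring, equally plated dilutions totaling N plaques, expect about N/11 on the weaker, with standard deviation 0.29√N. Also look for titers rising over time beyond the control's scatter.

Recurring dilution mismatches or rebounds make inactivation unquantifiable. Tell the plant you suspect aggregation, and quote the highest well-supported titer at 20 minutes or later as minimum survival. That alone may show the product misses four logs. Consistent counts justify log₁₀(control ÷ treated), labeled as PFU reduction. The evidence for clumping is limited and qualitative, so seek electron microscopy of your own treated and untreated phage before claiming kill.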